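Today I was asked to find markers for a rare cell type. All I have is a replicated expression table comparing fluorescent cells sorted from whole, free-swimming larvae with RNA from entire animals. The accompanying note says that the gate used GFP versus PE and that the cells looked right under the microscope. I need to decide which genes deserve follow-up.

These tables come from breaking up every organ and collecting whatever glows, which can include digestive cells that fool both sorter and microscopist. Their enzyme transcripts are so abundant and organ-specific that a small admixture can outrank stress genes and true markers alike. I therefore cannot just skim the top.

I will identify each leader's home tissue and put aside any pancreatic group, with whatever tracks it between replicates. Known markers restricted to my cells will show how far down to read. Then I will test candidates across that stretch by in situ hybridization in intact animals.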